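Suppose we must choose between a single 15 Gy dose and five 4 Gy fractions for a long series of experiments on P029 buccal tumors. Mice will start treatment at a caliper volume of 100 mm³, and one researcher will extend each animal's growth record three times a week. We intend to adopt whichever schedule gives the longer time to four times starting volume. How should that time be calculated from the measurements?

The natural first move is to find the day each reading reaches 400 mm³. That marks a quadrupling only if readings are proportional to tumor volume.

Consider how they are made. Two diameters taken across the cheek go into length × width² / 2. Included muscle, unmeasured thickness and the measurer's expectations probably all contribute error. The outcome, for irradiated P029 tumors followed by one person who sees prior values, is that calipers nearly always read above CT below about 200 mm³ and below it thereafter. They register about 60% of a CT change.

Write C for caliper volume and V for CT volume. A line with slope 0.6 and agreement at 200 mm³ is C ≈ 80 + 0.6V. This is only a sketch and shouldn't be used to correct data. It puts C = 100 at roughly V = 30, and indeed such readings often correspond to almost no tumor on CT. It puts C = 400 above V = 500. An apparent quadrupling could thus be more than a tenfold rise, with the multiple depending heavily on a baseline the calipers barely resolve.

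We therefore need to show that the starting reading detects tumor, especially since the pattern is unverified across laboratories. Shuffle entry-stage mice with vehicle-injected mice. Have someone blind to status and history measure every cheek twice, reshuffling between passes and assigning zero where nothing is palpable. Then compare the groups.

Consistent separation may permit blinded caliper enrollment, but it doesn't establish proportionality, so quadrupling time still needs imaging verification. With overlap, first try cone-beam CT with automated left-right comparison for randomization and baselines. It is repeatable, although nobody can yet promise a better estimate of the schedule difference.

With overlap and no scanner, try fixed-day randomization and time to a large absolute size. Its advantage is unproven, large tumors still read low, and shape changes could mislead. Choose the schedule by quadrupling time only if imaging supports the volumes.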